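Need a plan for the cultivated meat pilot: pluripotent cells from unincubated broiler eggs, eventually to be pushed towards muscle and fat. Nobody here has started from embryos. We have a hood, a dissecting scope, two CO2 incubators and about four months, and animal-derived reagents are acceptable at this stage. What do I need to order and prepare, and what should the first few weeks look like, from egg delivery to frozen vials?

I'd derive on mouse feeders using the Ying lab's 2025 avian ES cell medium, taking doses from the paper. Four months is realistic for a small bank.

1. Order now: weekly fertile eggs, irradiated MEFs, gelatin, DMEM/F12, Neurobasal, N2, B27, ovotransferrin, IWR-1, Gö6983, SB431542 and chicken LIF. Add FBS, PBS, antibiotics, Accutase, DMSO, fine forceps, scissors, filter paper, plates and cryovials, and arrange liquid nitrogen storage.
2. In weeks 1 and 2, practise on two dozen eggs. Wipe with 70% ethanol, clear the albumen, lay a paper ring over the blastoderm, cut around it and rinse in PBS.
3. In week 3, plate feeders at 30,000 per cm² a day ahead. Disperse the clear centres of 24 blastoderms, one per well in a 24-well plate, and culture at 37 to 38°C in 5% CO2.
4. Through week 6, feed daily and split compact colonies 1:2 to 1:3 every two or three days.
5. Around weeks 6 to 8, slow-freeze your best three lines in 10% DMSO. Check thaw recovery, mycoplasma, NANOG and POUV expression, and embryoid body differentiation.

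Keep new derivations in their own incubator. If colonies keep differentiating, try Buffalo rat liver conditioned medium on STO feeders. For short trials lasting several passages, 4 ng/mL FGF2 with IWR-1 and XAV-939 also works, but use STO there too, as most blastoderms in that medium differentiate on MEFs. I'd also bank day 11 embryonic myoblasts, so that muscle work can start regardless.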